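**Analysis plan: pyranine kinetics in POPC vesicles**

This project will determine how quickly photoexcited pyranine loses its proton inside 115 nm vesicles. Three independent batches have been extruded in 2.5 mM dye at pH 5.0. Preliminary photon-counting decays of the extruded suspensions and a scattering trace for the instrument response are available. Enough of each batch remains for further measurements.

External dye dominates the fluorescence of an unfiltered suspension, making it look like bulk water whatever happens inside. The preliminary decays will therefore serve only as controls.

**Samples.** We will measure each batch directly after gel filtration, alongside unfiltered material and free dye in matched buffer, using 400 nm excitation and 440–470 nm detection.

**Primary estimate.** We will fit the initial decay by reconvolution, initialising the effective transfer rate at 5 ns⁻¹ within limits of 2–12 ns⁻¹. We will not fix it at the bulk 9 ns⁻¹, because interaction with abundant inner-leaflet lipid may nearly halve it. Since that expectation is weakly established, we will report uncertainty across batches.

**Quality control.** A bulk-like filtered sample will be refiltered and checked for leakage before interpretation.

**Tail.** We will separately plot I(t)exp(t/5.5 ns) on log-log axes. Its late slope approximates −d/2 for diffusion dimensionality d, although buffer scavenging can distort it.

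**Interpretation.** Anisotropy, loading and salt series will test membrane association. We will make no claims about surface proton transfer without a tethered probe.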